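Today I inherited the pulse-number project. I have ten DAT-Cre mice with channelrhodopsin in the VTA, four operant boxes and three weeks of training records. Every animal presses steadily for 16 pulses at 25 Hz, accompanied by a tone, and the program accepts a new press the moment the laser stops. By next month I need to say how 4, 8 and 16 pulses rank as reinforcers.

Ordinarily I would swap pulse counts in the existing program, but that could just measure how fast a mouse moves its paw. Even weak trains can support near-maximal pressing when the next is instantly available.

I need a gap that only stronger trains will carry them across, so I will make the lever ineffective for 1 s after each train ends. The tone must go, since it could support pressing itself.

Each session gets one pulse count and five 10-minute blocks, with waits of 0, 1, 3, 10 and 0 s. I will tally unrewarded presses during light and during waits separately, so longer trains cannot win merely by containing more presses. Then I will take square roots of the final five-minute counts and test pulse count by wait within subjects.

I should pilot before trusting 1 s, as the evidence is thin and labs disagree. Mice may fade at 3 s, while rats can persist at 20 s. If all rates stay high, I will wait slightly longer, and if all crash, I will shorten the gap.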